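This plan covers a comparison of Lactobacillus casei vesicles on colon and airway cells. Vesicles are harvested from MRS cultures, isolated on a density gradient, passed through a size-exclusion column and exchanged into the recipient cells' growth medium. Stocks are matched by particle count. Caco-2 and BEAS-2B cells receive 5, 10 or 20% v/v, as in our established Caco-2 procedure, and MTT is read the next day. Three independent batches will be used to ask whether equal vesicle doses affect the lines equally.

The main design question is whether these volumes expose the cells to a harmful carrier. They would if the vesicles were still suspended in MRS, which can remove about half the BEAS-2B signal at only a few percent. Tolerance varies so much between lines that we would then have to find a broth limit for each and work beneath the lower one, even with matched controls.

Because the stocks are purified and exchanged into growth medium, a 20% addition replaces medium with the same medium plus vesicles. No broth limit is needed, and all three doses stay in the primary analysis.

For each plate, the cell-free blank will be subtracted from all readings, and treated wells will be expressed as a percentage of untreated wells. Technical replicates will be averaged. We will model viability by line, dose and their interaction, with batch as a block, and report differences between lines with confidence intervals. Doses will be stated as particles per millilitre. A loss of 30% or more will be classed as cytotoxicity of the vesicle preparation.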